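A neuroscientist would naturally assume that S0859, sold to inhibit bicarbonate transporters, reports on those transporters. It can also shut down GABA-A receptors, so changes in network activity may be misassigned, and neither vehicle nor washout controls expose the mistake.

TPEN misleads similarly. It is meant to strip zinc from cells but takes copper as well. Adding zinc back prevents both actions, so the customary rescue looks convincing whichever metal matters. Each reagent has a second target that routine controls miss.

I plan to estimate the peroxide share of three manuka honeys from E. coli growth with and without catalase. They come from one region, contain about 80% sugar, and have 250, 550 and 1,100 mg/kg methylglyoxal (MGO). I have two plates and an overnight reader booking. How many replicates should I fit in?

My estimate is another single-reagent difference, and repetition cannot remove a second target's contribution. Catalase corresponds to the drugs, and MGO to the receptors or copper. Catalase can relieve MGO inhibition too, so I risk a precise overestimate of peroxide that enzyme-only and peroxide-spike wells would miss.

I will first reserve wells for three artificial honeys, matched in MGO and diluted identically, with and without catalase. Triplicates can be my pilot, with extra plates if needed. I will extend the booking to 24 hours, because manuka mainly delays growth. Then I will size the full experiment on the difference between hours rescued in real and artificial honey.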